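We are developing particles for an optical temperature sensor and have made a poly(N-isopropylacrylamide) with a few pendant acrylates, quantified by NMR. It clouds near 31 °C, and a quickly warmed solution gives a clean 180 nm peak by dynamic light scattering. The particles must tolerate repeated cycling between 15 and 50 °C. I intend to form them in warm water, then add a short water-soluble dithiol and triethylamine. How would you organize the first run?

I would put the reagents in before any particles exist. With acrylated POEGMA, another thermoresponsive polymer, supplying dithiol and amine in water can leave nicely sized aggregates that fall apart when cold. The likely reason is that the collapsed chains and the reagents occupy different phases. Late addition is untested, but you should not rely on inward diffusion.

First confirm that your polymer dissolves in tetrahydrofuran at 0.5 mg/mL. To that solution, add dithiol equal to half the moles of acrylate, then a catalytic dose of triethylamine. Have three times that volume of deionized water waiting at 70 °C in the hood. Feed the mixture in dropwise right away with strong stirring, and keep it hot and vented for two hours.

Applying this to your material is an extrapolation, so let a temperature cycle decide. Measure intensity and diameter at 50 °C, 15 °C and 50 °C again. Usable particles remain detectable and swollen at 15 °C. The return of a warm peak is insufficient, because free chains simply aggregate afresh.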